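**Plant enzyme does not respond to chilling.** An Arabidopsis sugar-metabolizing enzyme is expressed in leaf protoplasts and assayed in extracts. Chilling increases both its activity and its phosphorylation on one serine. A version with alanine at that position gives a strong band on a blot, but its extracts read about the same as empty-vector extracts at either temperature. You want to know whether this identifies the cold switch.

**Likely cause.** The mutant is inactive, so its missing response proves nothing. Alanine reportedly does this at Ser-505 of mammalian phospholipase D1, where glutamine blocks phosphorylation yet spares basal activity. That lone precedent may not transfer.

**Remedy.** Test glutamine beside alanine in unchilled protoplasts at equal expression. Calculate (mutant − vector)/(wild type − vector), and take forward only a version scoring near one within replicate variation, regardless of side-chain resemblance. If both fail, resting activity may itself need the phosphate, and these mutants cannot identify the switch.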